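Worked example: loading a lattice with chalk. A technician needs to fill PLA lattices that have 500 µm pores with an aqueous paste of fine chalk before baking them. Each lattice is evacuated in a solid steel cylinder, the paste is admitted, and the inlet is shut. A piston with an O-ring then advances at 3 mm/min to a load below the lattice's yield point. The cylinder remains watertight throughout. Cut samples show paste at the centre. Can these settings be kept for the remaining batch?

Yes. Slow pressing is a concern when concentrated slurry sits in a mould that drains, probably because the slurry loses water and stiffens before entering the pores. Such moulds call for about 100–200 mm/min all the way to the target load. This cylinder is watertight, so the paste keeps its water however long the stroke lasts, and the cut samples show that it gets in. The technician should continue at 3 mm/min, stay below yield and bake as planned, then wash, dry and weigh the lattices as usual.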